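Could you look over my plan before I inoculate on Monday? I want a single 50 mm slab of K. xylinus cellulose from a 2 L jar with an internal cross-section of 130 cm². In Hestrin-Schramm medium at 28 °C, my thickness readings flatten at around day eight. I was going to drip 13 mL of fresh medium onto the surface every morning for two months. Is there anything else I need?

Yes, you need an anchor. Your feed is only 1 mm deep, but it can still sink the thickening pellicle, and its successors will pile up unbonded.

Before Monday, get woven stainless steel mesh with roughly 1 mm holes. Cellulose has to grow into them: it won't attach at 0.2 mm, and you'll lose more when peeling at 2 mm. Mount the mesh firmly and horizontally at the starting meniscus. Let the first pellicle develop in it, then begin your 13 mL feeds, keeping the mesh stationary until harvest.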